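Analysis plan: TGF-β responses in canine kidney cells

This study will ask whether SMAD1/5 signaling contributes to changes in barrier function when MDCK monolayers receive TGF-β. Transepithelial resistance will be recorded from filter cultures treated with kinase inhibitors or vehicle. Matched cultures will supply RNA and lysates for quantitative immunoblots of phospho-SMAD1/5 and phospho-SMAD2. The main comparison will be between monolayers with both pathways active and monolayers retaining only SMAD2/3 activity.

Phospho-SMAD1/5 induced by TGF-β is only partly suppressed by 1 µM LDN-193189, even though that concentration eliminates the response to BMP4. The remainder can be removed by TGFBR1 inhibition mild enough to leave most SMAD2 phosphorylation. It may arise because inhibited ACVR1 continues to recruit substrate for TGFBR1, but that mechanism is unconfirmed.

**Primary treatment.** We will therefore use 1 µM LDN-193189 together with SB-431542, initially at 0.125–0.25 µM. Treating LDN-193189 alone as a complete block could underestimate the role of SMAD1/5 in barrier function. These concentrations derive from a few human and mouse mammary lines and must be validated in canine cells.

**Sampling and controls.** A pilot time course will fix the harvest at maximal SMAD1/5 phosphorylation, expected at roughly 60 minutes, so that natural decay is not scored as inhibition. Each replicate will contain unstimulated cells and TGF-β-treated cells given vehicle, either compound, the combined titration, or 10 µM SB-431542 to block both pathways. BMP4 with and without LDN-193189 will establish compound activity.

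**Quantification.** Loading-normalized intensities will be converted to a retained fraction, defined as (inhibited − unstimulated) / (TGF-β alone − unstimulated). No value will be assumed for LDN-193189 alone, since existing evidence is qualitative. A surviving band will not be taken to mean that ACVR1 is unnecessary.

**Dose selection.** We will adopt the lowest SB-431542 concentration at which combined treatment restores baseline phospho-SMAD1/5 and keeps the phospho-SMAD2 fraction near one. We will also require strongly reduced ID1 and ID3 induction with preserved JUNB induction. Diminished JUNB induction will trigger a dose reduction.

**Interpretation.** Resistance will be compared between TGF-β with vehicle and TGF-β with the validated pair. Preserved resistance will not itself count as evidence of complete blockade. Where feasible, confirmation will use deletion of SMAD1 and SMAD5, because protein surviving knockdown can produce false negatives.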